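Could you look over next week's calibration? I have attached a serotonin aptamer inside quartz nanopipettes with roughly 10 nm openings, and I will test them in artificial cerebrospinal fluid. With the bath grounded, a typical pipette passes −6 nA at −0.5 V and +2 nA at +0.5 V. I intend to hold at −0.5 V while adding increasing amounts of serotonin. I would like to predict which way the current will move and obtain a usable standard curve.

In a rectifying pore like yours, aptamer switching has two effects that add at one polarity and nearly cancel at the other. Expansion dilutes the layer's fixed charge, reducing the large current and increasing the small one. It is also thought to let ions move more freely, increasing both. Your −6 nA may therefore barely move, so read the sensor at +0.5 V.

1. Record full sweeps in blank fluid and at every concentration. Calculate r = log10(|I(+V)|/|I(−V)|). Your currents give about −0.48, which fits a successful coating.

2. Confirm how your construct moves when tethered, using molecular dynamics or a quartz crystal microbalance. If it is the serotonin aptamer known to expand, the positive current should rise. A microbalance frequency increase would instead suggest contraction and a falling current. Serotonin's charge is no guide.

3. Keep your present tips, whose radius matches a layer about 5 nm thick. The height changes by only about 1 nm, and doubling the opening can erase the response.

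4. Plot (I − I_blank)/I_blank at +0.5 V against concentration. Your baseline must be steady enough to resolve changes on the order of 10%. Start far below the solution dissociation constant, because the response may saturate early and need not follow a binding isotherm.

5. For a simulation, represent the DNA as a charged layer that ions can enter. As its height goes from h0 to h, set charge density to ρ0·h0/h and diffusivity to D0·h/h0. Charge alone gives too small a signal. The diffusivity rule is assumed, so expect only qualitative agreement.

6. Verify that expansion makes r less negative, that the negative branch shows little trend, and that a scrambled-sequence pipette does not respond.

This picture rests on few aptamers and one pipette design. Cancellation can be incomplete, so inspect both polarities again whenever you alter the geometry, salt or surface charge.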